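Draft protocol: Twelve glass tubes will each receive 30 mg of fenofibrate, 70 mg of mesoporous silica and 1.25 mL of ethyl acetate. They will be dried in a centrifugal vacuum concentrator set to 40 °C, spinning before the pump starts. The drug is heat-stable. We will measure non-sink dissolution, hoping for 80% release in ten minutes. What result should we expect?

Comments: Bumping is the usual fear, but spinning before evacuation guards against it.

More important is that uptake into a porous solid must happen in a liquid boiling at low pressure. Such a liquid stays cool, saturates early and may shed crystals before uptake is complete. Your slurries could run well below 40 °C, so I suspect some crystalline fenofibrate and release that undersells the formulation, though this instrument needs its own check.

In a rotary evaporator, fenofibrate releases markedly faster when loaded at the atmospheric boil, probably because heat keeps it in solution on its way into the pores. Warming your chamber is no substitute, since pressure fixes the boiling temperature.

1. Rotate a matching mixture in a vented evaporator, boiling at 77 °C until no liquid remains.
2. Then apply vacuum, below 10 mbar for 30 minutes.
3. Compare its diffraction and dissolution with the tubes', and switch methods if it does better, before lowering the drug fraction.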